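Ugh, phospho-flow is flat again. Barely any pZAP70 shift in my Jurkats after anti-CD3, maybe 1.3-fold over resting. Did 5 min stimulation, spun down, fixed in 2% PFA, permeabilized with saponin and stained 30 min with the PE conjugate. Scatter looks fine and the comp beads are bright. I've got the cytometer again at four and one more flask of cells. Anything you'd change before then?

Stimulate for 1 to 2 minutes and fix without spinning. pZAP70 peaks early and is probably fading before your PFA arrives.

Rest the cells in serum-free medium for 30 to 60 minutes, then stimulate at 37 °C. If you're using OKT3 or UCHT1, try 5 to 10 µg/mL, crosslinked with anti-mouse IgG. Stop at 0, 1, 2 and 5 minutes with an equal volume of 4% PFA, and fix for 10 minutes.

Give one tube fresh 100 µM pervanadate for 5 minutes. If only that shifts, suspect the stimulation and check surface CD3, which Jurkats can lose. If it's flat too, suspect the antibody or permeabilization.

If cells allow, split the fixed samples between saponin and ice-cold 90% methanol for 30 minutes, washing well before adding the PE conjugate.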